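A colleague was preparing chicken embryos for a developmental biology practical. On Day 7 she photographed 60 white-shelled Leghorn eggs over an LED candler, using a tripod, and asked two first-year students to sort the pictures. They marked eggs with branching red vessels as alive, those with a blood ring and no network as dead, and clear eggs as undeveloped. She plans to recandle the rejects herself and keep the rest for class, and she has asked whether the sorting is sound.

Her sorting is sound. Relying on vessels causes trouble when pigment or spots on the shell obscure fine detail in a photograph. Beginners then mistake hidden vessels for absent ones and label living embryos dead. For such eggs, the sharpness of the air-cell border at the blunt end is the better-supported guide.

These eggs have white shells, so that source of error is absent. By Day 7, a living chicken embryo has a spreading vessel network that shows plainly through a white shell, and a blood ring is also easy to recognize. The students were looking at direct signs that they could be expected to see, and there is no reason to rescore the pictures by another feature.

She should proceed as planned. Her own look at the rejects will catch any egg that was badly photographed or had its embryo facing away from the camera. The label "undeveloped" is also appropriate, because candling cannot reliably distinguish infertility from very early death. The eggs with healthy networks can stay in the incubator for class.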